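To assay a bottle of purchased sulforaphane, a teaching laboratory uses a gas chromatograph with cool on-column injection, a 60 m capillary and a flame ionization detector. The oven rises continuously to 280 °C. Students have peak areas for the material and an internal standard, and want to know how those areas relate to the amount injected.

Most people would trust cool injection to protect the sample. However, for first-order breakdown, survival is exp(−∫k dt), where k rises steeply with temperature, so minutes in a hot column can dominate. The product, 3-butenyl isothiocyanate, forms all along the column and outruns sulforaphane, making a hump just before it that checking the product's usual early peak misses.

Therefore, hold at 150 °C until sulforaphane elutes, going cooler if a hump persists. The loss is not well quantified, so compare humps and internal standard ratios under both programs, confirming the hump's identity by GC-MS.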